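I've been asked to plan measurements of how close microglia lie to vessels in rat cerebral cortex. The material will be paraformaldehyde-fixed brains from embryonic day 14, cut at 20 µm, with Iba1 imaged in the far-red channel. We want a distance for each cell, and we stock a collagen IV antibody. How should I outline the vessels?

An antibody outline assumes that the target is reachable everywhere. Anything encasing it could make it look absent, much as membrane around hepatitis E virus stops antibodies from binding the particle within.

Rat brain gives me pause on that score. In perfusion-fixed adults, vessels heavily wrapped in GFAP-positive astrocyte processes often barely stain for collagen IV, even after pepsin, possibly because access is restricted. That understates astrocyte coverage, and here missing vessels would lengthen my distances.

But this needs an astrocyte sheath. At embryonic day 14, rat cortex hasn't yet generated its astrocytes, and endfeet envelop vessels mainly after birth. There is no such sheath in my material.

I'll use collagen IV with our ordinary staining controls, build the mask from it, and measure from each cell to the nearest vessel surface.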